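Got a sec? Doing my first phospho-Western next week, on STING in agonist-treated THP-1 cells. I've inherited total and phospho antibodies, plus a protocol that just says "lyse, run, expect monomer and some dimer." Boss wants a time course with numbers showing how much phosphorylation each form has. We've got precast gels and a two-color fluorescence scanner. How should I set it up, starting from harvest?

Run each lysate both nonreduced and reduced, because the STING dimer seen on Westerns is usually disulfide-linked and largely disappears with DTT or mercaptoethanol.

Try 0, 0.5, 1, 2, 4 and 6 hours, with two million cells each and three independent experiments. Pellet cold, wash with cold PBS, and lyse for 20 minutes on ice in 100 µL RIPA with protease and phosphatase inhibitors, plus 20 mM fresh N-ethylmaleimide to prevent artificial disulfides. Clear, measure by BCA, and split. Warm one half in reductant-free sample buffer at 37°C for 15 minutes, and heat the other with 50 mM DTT at 70°C for 10.

Load 20 µg on separate gradient gels and transfer to low-fluorescence PVDF. Image a total protein stain, then block in 5% BSA in TBS. Incubate both primaries overnight at 4°C, starting at 1:1,000, and detect phospho at 800 nm and total at 680. Check their hosts now, since two rabbit antibodies will need duplicate blots.

Expect monomer near 35 to 40 kDa and dimer near 70 to 80. For each, divide background-subtracted phospho by total, using a dilution series to check linearity. This gives relative phosphorylation, and a percentage would need Phos-tag. Plot total STING against the protein stain too, because activation triggers its degradation.

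An intact dimer might partly hide an epitope, so run both halves of one stimulated sample on the same gel. If collapsing the dimer clearly changes the phospho to total ratio summed over both forms, treat comparisons between forms as qualitative.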